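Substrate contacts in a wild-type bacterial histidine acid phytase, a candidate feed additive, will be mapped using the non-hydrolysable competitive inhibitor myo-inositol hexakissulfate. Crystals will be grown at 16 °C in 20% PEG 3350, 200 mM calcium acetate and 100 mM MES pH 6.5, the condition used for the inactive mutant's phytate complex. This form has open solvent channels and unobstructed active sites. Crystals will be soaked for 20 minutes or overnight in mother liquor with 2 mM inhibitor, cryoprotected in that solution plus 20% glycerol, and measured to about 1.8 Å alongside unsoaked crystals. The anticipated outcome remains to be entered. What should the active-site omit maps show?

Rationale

Interpretable density requires that the inhibitor both reach the site and occupy it substantially. Access is unlikely to be limiting, since the channels are open and an overnight soak is ample for a molecule of this size. Loss during cryoprotection is prevented by keeping inhibitor in the solution. Detection is also adequate, because six sulfur atoms would be conspicuous at 1.8 Å.

Affinity in this mother liquor is less secure. Recognition depends largely on attraction between a polyanion and a basic pocket, and is normally strongest in dilute, acidic buffer. Calcium acetate at 200 mM gives a nominal ionic strength of 0.6 M and a hundredfold excess of divalent cation over inhibitor. Sulfate esters bind calcium less strongly than phosphates do, so precipitation need not occur, but ion pairing and screening should both weaken binding. At pH 6.5, the catalytic aspartate and active-site histidines will also be less protonated, making the pocket less welcoming. Together, these effects could move a micromolar dissociation constant beyond the 2 mM supplied.

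The mutant's phytate complex is the strongest argument for success, since it shows that this lattice can accommodate a similar ligand. However, both partners have changed. An inactivating substitution can remove charge repulsion or crowding beside the scissile group. Phytate can also carry more charge and retain protons for hydrogen bonding to carboxylates, whereas the fully ionised sulfates cannot donate such bonds. The precedent therefore establishes room for the analogue without establishing its occupancy.

The anticipated outcome is accordingly no interpretable hexakissulfate density after either soak, with omit maps resembling the unsoaked controls and showing water, possibly acetate, or weak disconnected peaks. Confidence is moderate, at somewhat better than even, given the mutant result. As a precaution, some crystals should be transferred stepwise into calcium-free, low-salt PEG solution near pH 4.5 to 5 before soaking, which offers the better prospect of mapping substrate contacts.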